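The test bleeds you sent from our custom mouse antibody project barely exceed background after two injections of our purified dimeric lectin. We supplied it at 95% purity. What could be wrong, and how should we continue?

The likeliest cause is weak immunogenicity, particularly if your lectin resembles a mouse protein. Your 95% purity is sufficient, and two injections is still early. We suggest these steps:

1. We would first retest the sera against preimmune bleeds, using biotinylated or tag-captured lectin, a positive control and a glycoprotein-free blocker. Adding its competing sugar reduces background from binding to antibody glycans.
2. If titers are truly low, we would give two more boosts of 25 to 50 µg in a stronger adjuvant, three weeks apart, bleeding ten days after each.
3. In parallel, we would start a second strain on KLH-conjugated lectin to supply T cell help.

Please send us the sequence, sugar specificity and any known toxicity. High mouse homology would favor knockout mice or another species, while toxicity would favor a nonbinding mutant.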